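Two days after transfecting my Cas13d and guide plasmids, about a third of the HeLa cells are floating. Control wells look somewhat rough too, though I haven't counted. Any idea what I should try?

My best bet is transfection toxicity, since the controls look rough too. Try halving both DNA and reagent, to about 250 ng total DNA and 0.5 to 0.75 µL of a Lipofectamine-type reagent per well of a 24-well plate. Transfect at 70 to 80% confluence, use endotoxin-free plasmid, and change the medium after four to six hours.

On the same plate, compare untreated cells, reagent alone, a GFP plasmid, Cas13d with a non-targeting guide, and Cas13d with your guide. Count attached and floating cells with trypan blue at 48 hours. Death with reagent alone or GFP points to delivery or the DNA prep. If untreated cells also struggle, test for mycoplasma and thaw a fresh vial. If toxicity starts with the non-targeting Cas13d well, reduce the Cas13d plasmid.

Extra death with your targeting guide suggests collateral RNA cleavage, especially for an abundant transcript, or that the cells need your target. Knocking it down with siRNA helps distinguish these, because healthy cells at similar knockdown implicate Cas13d. In that case, try another guide, less Cas13d or a high-fidelity variant, and harvest at 24 hours.

If gentler transfection costs too much efficiency, move to an inducible lentiviral line. I wouldn't trust expression data from the current wells, as stress responses could swamp the knockdown.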